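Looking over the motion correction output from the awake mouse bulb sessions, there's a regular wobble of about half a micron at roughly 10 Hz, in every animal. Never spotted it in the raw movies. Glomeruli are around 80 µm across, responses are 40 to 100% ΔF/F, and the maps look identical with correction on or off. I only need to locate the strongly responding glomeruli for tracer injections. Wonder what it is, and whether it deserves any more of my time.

It's almost certainly the heartbeat, and it doesn't deserve more of your time. An awake mouse's heart runs at around 600 beats a minute, and each pulse moves the brain slightly. Sniffing can reach the same frequency, but it comes in bouts and would be less regular.

Half a micron is less than 1% of a glomerulus's width, which explains why you never saw it and why correction leaves the maps unchanged. It's also far smaller than your pipette placement error or the spread of the tracer.

Go ahead and pick your glomeruli. Save an image of the surface vessels in register with each map, since those are your best landmarks when you inject.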